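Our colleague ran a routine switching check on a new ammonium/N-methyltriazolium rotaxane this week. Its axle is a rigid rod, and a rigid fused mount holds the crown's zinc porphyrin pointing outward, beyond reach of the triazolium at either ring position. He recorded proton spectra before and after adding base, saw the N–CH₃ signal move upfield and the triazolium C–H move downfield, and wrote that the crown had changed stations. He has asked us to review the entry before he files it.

His interpretation is sound, and the conventional assignment applies.

A reversed methyl response is expected when a porphyrin is attached flexibly enough to reach the vacant triazolium. In such molecules, the protonated dication probably folds and places the methyl in the porphyrin's shielding region. Shuttling loosens the fold, so the signal moves downfield by roughly 0.6 ppm. Here, the rigid axle and mount keep those groups apart in both states. There is no contact to lose, and shielding by the arriving crown should move the methyl upfield, as he found.

He can finish the entry with the ordinary checks for any shuttle.

1. He should confirm that both spectra share the same solvent, temperature and reference, and report each change as the shift after base minus the shift before it. An upfield movement then has a negative sign.

2. He should document arrival at the triazolium. Its C–H has already moved downfield, as hydrogen bonding to the crown predicts, and any adjacent CH₂ should move the same way.

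3. He should document the change at the ammonium station. The flanking CH₂ signals should move upfield as the nitrogen loses its charge and the crown leaves.

4. He should list the upfield methyl as supporting evidence. Its exact displacement need not match that of a shuttle with a different axle.

5. He should look for residual starting signals to judge conversion, then add acid and check that the original spectrum returns. This distinguishes reversible switching from decomposition.

Nothing here calls for a conformer search or a specially made porphyrin-free control, because the design excludes the contact and the spectra contain no anomaly to explain. Once the routine checks agree, he can file the conclusion that deprotonation moves the crown to the triazolium.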